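When is equal treatment unfair? Consider pectate lyases, enzymes that are ranked by how well they soften leaves. Some prefer acid and some alkali, so whichever single buffer is chosen, a capable enzyme may look almost dead.

Or consider grid cells, neurons whose joint activity traces a doughnut shape. Analyse only the most active moments, and recordings show that shape better than simple simulations do. Sample at random, and the simulations win. The mechanisms are unrelated, but each comparison contains a setting that takes sides.

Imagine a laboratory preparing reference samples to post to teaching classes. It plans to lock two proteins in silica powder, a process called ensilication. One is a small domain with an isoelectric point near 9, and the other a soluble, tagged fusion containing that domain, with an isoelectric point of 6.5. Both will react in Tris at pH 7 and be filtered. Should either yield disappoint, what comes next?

Tris takes sides just as the leaf buffer and sampling rule do. It suits the basic domain, but the fusion's particles can stall at a size that slips through the filter, probably because the whole molecule attracts negatively charged silica too weakly. The fusion would seem impossible to package, although only one buffer had been tried.

The next move comes from experience, so far with few proteins: replace Tris with 50 mM glycine at pH 7.4, which can capture nearly all of such a fusion. Adding magnesium to Tris can look encouraging, since more precipitate may appear, yet still leave most protein behind. Try 1 mL of protein at 1 mg/mL in glycine beside a Tris control, adding prehydrolysed tetraethyl orthosilicate at 1:50 and checking that the pH holds. After an hour, spin and wash, and scale up once assays show that little protein remains in the liquids.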